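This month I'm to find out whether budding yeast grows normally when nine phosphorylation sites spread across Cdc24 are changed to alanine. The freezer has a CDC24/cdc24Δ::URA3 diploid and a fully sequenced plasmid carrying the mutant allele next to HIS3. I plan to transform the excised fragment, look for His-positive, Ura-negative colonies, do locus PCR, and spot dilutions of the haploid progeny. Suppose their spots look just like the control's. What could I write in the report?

A quick "all nine are dispensable" could cover sites I never mutated. CDC24 integrants can swap markers and pass PCR yet produce haploids that are wild type at one or both of the two sites nearest the 5′ end.

I need the whole allele sequenced from each spotted haploid's genomic DNA and checked against the plasmid. Any wild-type position remains untested. Should sites keep dropping out, a centromeric plasmid is workable, but it isn't known to retain them better, so I'd sequence those haploids too. My report will cover the substitutions I can actually read.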